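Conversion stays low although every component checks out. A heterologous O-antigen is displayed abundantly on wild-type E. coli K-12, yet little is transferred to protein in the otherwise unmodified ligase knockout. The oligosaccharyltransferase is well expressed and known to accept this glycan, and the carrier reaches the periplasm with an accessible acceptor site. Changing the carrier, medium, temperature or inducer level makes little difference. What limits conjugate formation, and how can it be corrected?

A likely limit is the host's leftover O-antigen cluster. K-12 makes no O-antigen because wbbL is disrupted, but the remaining enzymes can hinder conjugation in some systems, possibly by diverting precursors or disturbing lipid-linked intermediates. Enterobacterial common antigen (ECA) synthesis also competes for undecaprenyl phosphate and sugars, and untransferred glycan traps lipid carrier, so abundant display with the ligase present does not guarantee a good supply without it.

I would work through these in order:

1. Delete wbbH through wbbL by lambda Red, provided your pathway borrows none of these enzymes. The benefit depends on the system, so compare both hosts under identical conditions, measuring glycosylated fraction and conjugate sugar per litre.
2. Relieve competition for the lipid carrier. Delete wecG to block ECA early, keeping wecA if it initiates your glycan. Avoid deleting wecE or wecF alone, which traps intermediates. Modest uppS expression can enlarge the pool, and removing colanic acid initiation (wcaJ) helps if colonies are mucoid.
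3. Check that the knockout still makes the glycan. Accumulating intermediates can select for mutations in the cluster, so sequence the plasmid and use fresh transformants.
4. Check chain length. The host's Wzz may produce chains that transfer poorly, so try the cluster's own regulator in a wzzB deletion.

To narrow these down quickly, blot proteinase K-treated cells for O-antigen, with and without plasmid-borne waaL. Restored display shows that the cluster is intact, while a weak lipid-linked signal without ligase supports a supply problem. A strong ladder points instead to chain length or transfer, but does not exclude interference from the leftover genes.

If conversion stays low, move to a host with competing pathways already removed, or enrich the conjugate by anion exchange.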